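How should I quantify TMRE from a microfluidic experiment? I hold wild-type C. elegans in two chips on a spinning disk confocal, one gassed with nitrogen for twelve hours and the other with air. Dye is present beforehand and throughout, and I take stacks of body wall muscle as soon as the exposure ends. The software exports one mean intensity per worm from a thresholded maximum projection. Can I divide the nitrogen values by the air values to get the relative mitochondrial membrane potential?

Best answer: Cut the bright puncta out of your mitochondrial mask before you measure anything. Severe hypoxia causes mitochondrial proteins to aggregate, even in wild-type worms, and TMRE stains those aggregates along with polarized mitochondria. Your air chip should have very few, so the extra light goes mostly to the nitrogen group and can conceal depolarization. Projecting and thresholding both favor these spots.

If spots cover a fraction f of the mask at r times the remaining brightness, they raise the mean by the fraction f(r − 1). Hypothetically, 5% coverage at fivefold brightness adds 20%.

Go back to the raw stacks and proceed as follows.

1. Check that they are unsaturated and resolve spots within mitochondria. A 63× objective and about ten slices are a reasonable start.
2. Subtract a constant background from unstained worms in a matching chip, and work on individual focused slices.
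3. Outline mitochondria generously enough to keep dim ones, preferably using a marker that does not depend on potential.
4. Detect compact spots that outshine the adjoining mitochondrion. Match size, roundness and contrast settings to blinded hand annotations, then lock them for both chips.
5. Expand each spot by about one optical resolution width and remove it.
6. Take each worm's median remaining intensity, which tolerates a few missed spots, and normalize to that day's air chip.
7. Report puncta per field and the excluded area fraction separately. Projections are fine for counting.

Overlays should show little removed from the air group. Compare the group difference with and without exclusion and at several detector settings, because the real size of the bias has not been measured. Also test the detector in an aggregate reporter strain, since polarized mitochondrial fragments can look similar. Finally, confirm that FCCP collapses the retained signal, and note whether the spots survive. Whether their staining depends on potential is unknown.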